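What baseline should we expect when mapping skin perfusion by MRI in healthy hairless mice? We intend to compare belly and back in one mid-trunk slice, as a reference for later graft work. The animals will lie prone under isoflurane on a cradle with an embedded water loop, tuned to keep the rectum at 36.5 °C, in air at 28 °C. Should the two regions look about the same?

Your two regions sit on opposite sides of a heat flow. Whenever an object is warmed at one small face and cooled over the rest, keeping its center steady forces the warmed face above that temperature, often by a surprising margin.

The belly is receiving the heat here, and the back is giving it up. Local warming dilates skin vessels, so I would expect higher ventral perfusion, though pressure from lying prone could offset some of it. You might record as an anatomical difference something that your holder created.

Hairless mice may differ, but in furred mice on a cradle like yours, the interface can be about 44 °C at mid-trunk and 47 °C over the pipe loop, which is noxious, while the back is near 35 °C. The size depends heavily on the cradle, so measure yours at both underside sites and on the back, using fiber-optic probes calibrated in the bore. If contact exceeds about 39 °C, move to a grid in an enclosure near 36 °C. Collect the reference maps once belly and back are both within about 0.5 °C of your core target.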